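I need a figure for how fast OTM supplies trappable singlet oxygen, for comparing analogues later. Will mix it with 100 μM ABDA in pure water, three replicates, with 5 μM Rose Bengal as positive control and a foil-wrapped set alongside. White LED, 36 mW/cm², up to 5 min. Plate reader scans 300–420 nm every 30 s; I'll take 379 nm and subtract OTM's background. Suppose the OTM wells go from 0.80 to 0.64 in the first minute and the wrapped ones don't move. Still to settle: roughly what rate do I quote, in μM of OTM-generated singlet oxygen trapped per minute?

One ABDA molecule traps one singlet oxygen and loses its 379 nm band, so we can convert fractional bleaching directly. Taking 0.80 and 0.64 as background-subtracted, we have lost 20% of 100 μM. Let's see what else in the well could do that.

The lamp could bleach ABDA directly, which neither the wrapped wells nor Rose Bengal would reveal. However, ABDA absorbs very little beyond about 410 nm, while an ordinary white LED emits very little below about 420 nm. Direct bleaching would need to reach several percent per minute to matter, and with so little overlap we would roughly expect a percent or less. An illuminated ABDA-only well would put a number on that small correction. The reader does probe ABDA's own bands, but its brief flashes deliver very little light.

Next we have the water, plastic and foil. In unbuffered water, ABDA might precipitate, associate with OTM or stick to the wall, but those losses would also occur under foil, and those wells are flat. Warming and evaporation are slight in one minute. The water also supplies roughly 250 μM oxygen, so using 20 μM won't starve the reaction.

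Finally, OTM could itself fade and shift the background. To add even a quarter of the drop, it would have to lose 0.04 absorbance units in a minute. Nothing here suggests that, and our scans can distinguish a changing broad background from the shrinking of ABDA's sharp peaks.

We can therefore quote about 20 μM of singlet oxygen trapped per minute, from 100 × 0.16 / 0.80, averaged over the first minute. That is the trapped rate you asked for, with total production being higher because water quenches most singlet oxygen. State the OTM concentration, 100 μM ABDA, well volume and white LED at 36 mW/cm², and keep those fixed for the analogues.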